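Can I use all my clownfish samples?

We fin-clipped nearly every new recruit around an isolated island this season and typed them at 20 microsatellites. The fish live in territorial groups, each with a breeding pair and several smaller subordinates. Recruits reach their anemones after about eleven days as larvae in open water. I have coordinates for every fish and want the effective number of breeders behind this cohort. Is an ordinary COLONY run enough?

The standard run uses everyone, which can overrepresent siblings when young remain on their parents' territory. People then thin nearby kin, and risk depressing the estimate if they thin beyond territory scale. Your recruits, though, dispersed as larvae before you sampled them. Their groups aren't families with young still at home, so you have no exclusion distance to tune. Keep them all, since any siblings carry the information you need. Run full likelihood with a suitable mating system and error rates, and report the cohort's estimate with its confidence interval.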